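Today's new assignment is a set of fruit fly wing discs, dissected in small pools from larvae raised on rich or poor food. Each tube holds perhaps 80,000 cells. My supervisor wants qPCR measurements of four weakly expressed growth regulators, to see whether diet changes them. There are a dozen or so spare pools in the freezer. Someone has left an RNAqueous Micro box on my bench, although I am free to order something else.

The box includes DNase, but I cannot take that as proof of clean RNA. Its digest can leave genomic DNA, some of which outlasts another digest, and that would inflate my weak signals. I will order RNeasy Plus Micro, whose gDNA Eliminator column alone usually leaves only traces from small samples. The support for this is narrow and comes from fish embryos, so the spare pools will be my check.

I need roughly five extracted with the column and five without, with half of each eluate given a heat-labile double-strand-specific DNase. From each half, 2 ng goes into qPCR with no reverse transcription, beside water controls.

A blank result for an ordinary gene could simply mean that the assay is too insensitive. I will therefore pair primers within one reference gene exon with primers for a multicopy fly transposon. For either target, 2^(Cq untreated − Cq treated) estimates the share of DNA left.

If only the transposon appears, faintly, I can proceed. If both appear, I will add the digest and measure again.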